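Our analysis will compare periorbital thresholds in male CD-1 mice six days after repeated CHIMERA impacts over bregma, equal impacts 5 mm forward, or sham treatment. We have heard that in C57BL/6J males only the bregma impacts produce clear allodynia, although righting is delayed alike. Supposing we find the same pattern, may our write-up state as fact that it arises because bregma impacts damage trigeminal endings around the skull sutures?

**Interpretation.** We will not state that as fact, because the cause is unsettled. Bregma impacts may damage trigeminal endings near sutures and vessels. They may instead move the head differently, causing worse brain injury that righting time is too crude to reveal. Matching righting delays would not distinguish these explanations.

**Reporting.** Since the effect is known in young adult C57BL/6J males, we will test it in CD-1 mice using verified contact points and blinded thresholds, giving the site difference with a confidence interval. If only bregma lowers thresholds, we will recommend that site and present both mechanisms as possibilities.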